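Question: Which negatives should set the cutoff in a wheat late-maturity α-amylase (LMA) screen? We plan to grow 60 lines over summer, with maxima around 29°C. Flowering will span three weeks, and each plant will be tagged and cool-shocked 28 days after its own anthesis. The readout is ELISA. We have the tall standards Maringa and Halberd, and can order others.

Best answer: Uneven flowering is the usual worry, but timing each plant separately covers that. I'd ask instead whether your negatives stay negative when provoked. Things labelled inactive often keep some responsiveness, which a powerful assay enlarges. An "uncoupled" adrenaline receptor can still signal strongly when overexpressed, probably because a little function gets amplified.

Your tall standards were classified without a shock. If yours draws a response from them, a cutoff built on them will be too generous and susceptible lines will pass.

This can happen in summer to wheats with 7B (LMA-1) resistance, including both of yours, though nobody is sure why. Don't count on the heat for protection: alone it suppresses LMA in semi-dwarfs, but followed by a shock it can boost LMA and shuffle rankings. Reports are mixed, so grow replicates of every control both shocked and unshocked, and see.

Order Hartog and Janz, which normally stay low after shock. Every run, confirm that they barely move while shocked susceptible controls read well above them, and repeat if not. Start with a cutoff three standard deviations above their shocked mean, in log optical density, leaving Maringa and Halberd out.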